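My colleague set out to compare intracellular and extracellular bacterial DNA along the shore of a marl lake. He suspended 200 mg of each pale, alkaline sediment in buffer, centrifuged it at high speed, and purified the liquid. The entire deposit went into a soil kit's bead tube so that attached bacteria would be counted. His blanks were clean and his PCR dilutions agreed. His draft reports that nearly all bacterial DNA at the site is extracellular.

That conclusion needs a recovery check, since neither control detects DNA lost during extraction. Even 200 mg of sediment can cost more intracellular DNA than the attached bacteria provide, possibly through adsorption or shielding.

He should spike replicate portions with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. After 15 minutes, he should wash three times in 0.12 M sodium phosphate (pH 8), including 50 mg of acid-washed polyvinylpolypyrrolidone initially. Each wash is cleared at 500×g for 10 minutes, and the pooled liquid is spun at 10,000×g for 30 minutes, all at 4 °C.

The decisive step is to bead-beat the cell pellet alone, the solids alone, and both together, then divide copies recovered by copies added. If adding solids lowers recovery, he should keep them apart. He should also check crossover between fractions and compare native 16S yields and profiles.

Solids can help in soil, compost and sludge, and reports on separation conflict, so his own marl must settle the matter.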